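How much of a specimen must survive for us to measure it?

Tissue fixed in formalin and embedded in wax is often assumed to have lost its fluorescent proteins. Yet strongly expressing cells can still glow after dewaxing, probably because a fraction of a plentiful protein is enough to see.

Likewise, the protein sheets supporting tissues are dissolved for mass spectrometry with an enzyme that chops collagen into pieces that routine searches miss. Collagen IV nevertheless ranks among the strongest signals, probably because its end domains resist that enzyme.

In each, damage to the whole is a poor guide to the fate of the part detected.

**Exercise**

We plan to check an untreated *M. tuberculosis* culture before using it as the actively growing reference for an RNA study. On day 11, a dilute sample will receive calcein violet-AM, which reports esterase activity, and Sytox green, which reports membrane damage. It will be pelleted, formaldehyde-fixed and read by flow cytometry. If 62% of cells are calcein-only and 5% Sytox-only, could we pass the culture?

**Solution**

A lethal treatment separates labelling from reading, inviting us to blame it for any shortfall. Formaldehyde corresponds to the embedding or digestion, and trapped calcein to the protein that stays detectable. Allowing for a loss that doesn't occur would let an ageing culture become our reference for active growth.

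The comparison supplies neither a mechanism, which remains unknown, nor a number. It is a particular fact of this assay that calcein loads well and both stains survive fixation. Exponential cultures give about 90–95% calcein-only and 0–5% Sytox-only. Around 60% is typical of day 11, with most other cells double-positive, although colony counts stay high.

Do not pass the culture. Stain and fix an exponential sample identically, take the calcein threshold from unstained cells, and extend the Sytox boundary around the stained live population. Apply those gates to both samples. If the older one remains low, with many double-positives, use the younger as the reference.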